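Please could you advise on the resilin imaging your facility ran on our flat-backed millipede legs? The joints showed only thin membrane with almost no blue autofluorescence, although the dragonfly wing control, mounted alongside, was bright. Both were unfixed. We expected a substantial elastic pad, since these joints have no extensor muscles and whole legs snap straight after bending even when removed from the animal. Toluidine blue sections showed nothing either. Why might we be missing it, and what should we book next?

Most likely there is no substantial pad, given the bright control and negative staining. The recoil is probably hydraulic: a narrow coxa can trap haemolymph in a detached leg, so bending builds the pressure that straightens it. That needs checking in flat-backed millipedes, as ordinary hinge cuticle or membrane could also be the spring. Before booking anything, try this:

1. Film several fresh legs recoiling, cut off each coxa, and retest immediately alongside intact legs, keeping all moist.
2. If recoil slows sharply or disappears, seal a fine capillary into the leg, close any leaks and gently pressurise with saline. Restored recoil supports a hydraulic mechanism.
3. If recoil persists, isolate a joint by cutting across both adjoining segments at mid-length. If it still snaps straight, cut the ventral membrane, tendons or hinge in separate preparations to locate the spring.

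Only if you find a spring would I book confocal imaging of the responsible structure, with Congo red for chitin, or electron microscopy if it is too thin to resolve.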